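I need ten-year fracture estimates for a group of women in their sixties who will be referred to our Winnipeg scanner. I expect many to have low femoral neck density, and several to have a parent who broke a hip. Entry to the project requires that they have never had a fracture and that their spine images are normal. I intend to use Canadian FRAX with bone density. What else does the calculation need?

I should use the scores just as FRAX gives them. The underestimation that matters in Manitoba referrals follows a patient's own clinical vertebral or multiple fractures, more than two years old. Either history calls for multiplying major osteoporotic probability by 1.3, and multiple fractures call for multiplying hip probability by 1.7. My participants will have had no fractures, and a parent's broken hip has its own input. I'll enter that where it applies, answer no to prior fracture, and record the unadjusted probabilities.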